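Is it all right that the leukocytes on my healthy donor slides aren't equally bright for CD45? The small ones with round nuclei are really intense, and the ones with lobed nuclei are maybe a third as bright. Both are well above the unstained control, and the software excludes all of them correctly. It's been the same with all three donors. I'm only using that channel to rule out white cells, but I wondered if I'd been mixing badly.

Yes, that's normal, and it isn't your mixing. The small cells with round nuclei are lymphocytes, which carry the most CD45, and the ones with lobed nuclei are granulocytes, mostly neutrophils, which carry considerably less. A roughly threefold difference is about what you'd expect, and monocytes usually fall in between. Flow cytometrists routinely use this difference to help tell the populations apart.

Poor mixing would give you bright and dim patches across the slide, or variation unrelated to cell type. Brightness that follows nuclear shape in all three donors is a good sign that the stain is working properly.

Since both populations are well above the unstained control and are being excluded correctly, carry on with the same protocol and settings. Just keep the cutoff based on the dim granulocytes, and avoid shortening the exposure so much for the lymphocytes that the granulocytes drop below it. If you move on to patient samples or blood that has sat longer, glance at the lobed cells in the first few slides, as immature or deteriorating granulocytes can be dimmer still.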